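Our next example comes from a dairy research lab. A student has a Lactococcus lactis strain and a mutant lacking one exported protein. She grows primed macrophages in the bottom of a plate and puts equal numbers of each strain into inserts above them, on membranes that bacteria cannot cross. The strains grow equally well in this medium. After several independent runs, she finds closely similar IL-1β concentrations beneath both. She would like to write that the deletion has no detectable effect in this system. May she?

She may, and it is worth seeing why. You should hesitate over such a conclusion when macrophages can eat the bacteria. Removing a protein can change how readily a strain is swallowed, especially once serum has coated it. Suppose release were proportional to the number ingested. A mutant with half the activity and twice the uptake would then look exactly like its parent. You would have to measure uptake and cytokine with and without opsonization, then establish the connection by matching intracellular loads or by verifiably blocking entry of both strains.

Now look at where her bacteria are. They sit above a membrane they cannot cross, and the macrophages lie below it. The intracellular count is zero for both strains. Only material that diffuses through reaches the cells, and it comes from populations of equal size.

So she compares the concentrations directly, pairs the strains within each run, and reports the difference with a confidence interval. Her conclusion stands: the deletion has no detectable effect on IL-1β release in response to diffusible products.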